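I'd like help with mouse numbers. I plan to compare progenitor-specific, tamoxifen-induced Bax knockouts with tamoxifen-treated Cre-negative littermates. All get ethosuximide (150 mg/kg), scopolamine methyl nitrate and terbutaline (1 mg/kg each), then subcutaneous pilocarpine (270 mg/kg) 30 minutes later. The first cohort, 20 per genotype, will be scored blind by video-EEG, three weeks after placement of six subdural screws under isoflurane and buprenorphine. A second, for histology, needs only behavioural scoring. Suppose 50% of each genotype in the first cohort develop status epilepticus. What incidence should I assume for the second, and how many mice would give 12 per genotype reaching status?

Your 50% will come from mice that have had anaesthesia, analgesia and six screws placed through the skull. Carrying it over assumes that intact mice have the same pilocarpine threshold. The isoflurane and buprenorphine will have cleared long before three weeks, but subdural screws remain, with local gliosis, meningeal inflammation and possibly altered barrier permeability. Surgery can also change weight, housing and stress responses.

That matters because 50% is the steepest part of an already steep dose-response curve, where a modest threshold shift could move incidence by roughly 20 percentage points. Matching surgery across genotypes protects your first comparison, but does nothing for the extrapolation between cohorts. Injury could favour seizures through inflammation and drug entry, or hinder sustained seizures through compensatory changes and cortical disruption. You therefore can't assume that implanted mice are the more susceptible ones, and your intact mice could well enter status considerably more often.

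The endpoint also changes, since behavioural scoring can miss nonconvulsive status or mistake severe tremor for seizures. This is probably the smaller problem, because pilocarpine status is usually conspicuous. You can size it by scoring the first cohort's videos without the EEG.

I wouldn't assume that 50% transfers, or commit to the 24 per genotype it implies. The incidence needs measuring in unimplanted mice, so start with about ten per genotype, matched for age, sex and tamoxifen interval, and count them towards the histology cohort. At 70% incidence, you would need about 17 per genotype to average 12 in status, or 21 for at least a 90% chance. At 50%, those figures are 24 and 30, and at 30% they are 40 and roughly 52. Provisionally breed about 30 per genotype, revise after the first batch, and add an allowance for deaths before tissue collection, which may rise if intact mice respond more strongly.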